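A genome assembler is meant to rebuild a chromosome from sequenced fragments. In bacteria of extreme GC content, assemblers that begin with short reads can omit whole gene clusters despite deep coverage, possibly because library preparation disfavours those regions or because repeats collapse.

The general point is that a procedure handling many sequences can recover them unevenly, and collecting more of its output preserves the imbalance. Consider a worked case.

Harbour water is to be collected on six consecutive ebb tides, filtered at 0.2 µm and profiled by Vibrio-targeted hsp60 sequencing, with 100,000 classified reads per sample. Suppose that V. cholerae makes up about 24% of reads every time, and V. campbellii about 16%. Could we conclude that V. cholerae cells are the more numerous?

Here species take the place of genomic regions, and extraction and PCR that of library preparation and assembly, so neither depth nor consistency vouches for the proportions. Whatever share poorly recovered species lose, others gain, and the apparent leader could really be second.

The direction is a particular property of this assay, known from limited evidence. V. cholerae and V. vulnificus tend to be inflated roughly twofold or slightly more at this level, whereas V. campbellii reads about true. Their hsp60 copy on each chromosome may contribute, as may primer affinity. The 24% could thus represent only 10% of cells.

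Report it as a probable overestimate, and withhold the ranking. To settle it, take an even mixture of counted cells of the main species through the entire workflow, and calculate each efficiency as read share over cell share. Divide harbour shares by these efficiencies and renormalise, after confirming the correction on uneven mixtures.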